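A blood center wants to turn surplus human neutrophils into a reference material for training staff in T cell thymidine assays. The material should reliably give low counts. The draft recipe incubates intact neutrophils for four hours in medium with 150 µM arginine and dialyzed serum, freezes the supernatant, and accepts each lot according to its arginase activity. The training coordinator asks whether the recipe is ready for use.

Set the conditioning time first, testing out to 72 hours, because it decides whether this material lowers or raises the counts.

**1. Why might a lot pass the enzyme test and still fail its purpose?**

A small factor that stimulates activated T cells leaves neutrophils within minutes. Arginase removes arginine slowly and takes about 48 to 72 hours of conditioning to gain the upper hand. Anything collected in the first day may thus increase proliferation severalfold with no inhibitor added. The enzyme test shows what arginase can do under ideal conditions, so both stimulatory and suppressive lots can score highly.

**2. How should the center find a working recipe?**

Take supernatant at 30 minutes and at 24, 48 and 72 hours from cultures spanning 0.25 to 5 million cells/ml. Pair each culture with one containing 1 mM nor-NOHA from the outset to block arginase, and add inhibitor-only and arginine-free controls. Assay arginine at collection and again after T cell culture, remembering that growing T cells use it too.

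Activate T cells in each sample for 48 hours, then give labeled thymidine for 16 hours. Divide the counts by those of the same donor's activated cells in plain medium, and verify ratios above one by dye dilution. The blocked culture reveals how much stimulation is present, while its distance from the unblocked partner reveals what arginase does.

**3. What should qualify a lot for use?**

Require a ratio well below one that is reversed by 500 to 1,000 µM arginine or a second inhibitor. Expect that reversal to exceed control. Three days at a few million cells/ml is a sensible candidate, whereas very dilute cultures may not suppress.

The timing evidence is narrow, and isolation may itself encourage release of the unidentified stimulant, so test every lot on T cells. Recheck the recipe if trainees will use complete serum.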